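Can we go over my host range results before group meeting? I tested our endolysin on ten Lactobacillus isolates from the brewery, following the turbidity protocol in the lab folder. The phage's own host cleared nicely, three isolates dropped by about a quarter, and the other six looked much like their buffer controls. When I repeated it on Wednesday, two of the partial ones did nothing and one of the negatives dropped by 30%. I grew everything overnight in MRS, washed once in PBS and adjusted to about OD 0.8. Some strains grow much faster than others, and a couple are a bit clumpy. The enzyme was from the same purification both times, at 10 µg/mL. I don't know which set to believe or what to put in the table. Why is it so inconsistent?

My best bet is that the cells differed between days. Overnight cultures of fast and slow growers spend different lengths of time in stationary phase, when walls often become much harder to lyse, and adjusting the OD doesn't correct for that. Neither run is more believable than the other, because the weak responses are about the size of your day-to-day variation.

I would tackle these in order:

1. Standardise growth. Dilute each overnight culture about 1:50 into fresh MRS and harvest at OD 0.4 to 0.6, starting the slow strains earlier. Comparing log-phase and overnight cells of one erratic isolate is the quickest test of this explanation.
2. Control the pH. Overnight MRS cultures are acidic, and one PBS wash may leave variable amounts of acid behind. Wash twice and check the pH of the final suspension.
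3. Rule out settling. Clumps sinking can look like a 25% drop. Vortex, let large clumps settle out before adjusting the OD, and shake before each read. If the OD comes back after pipetting, it wasn't lysis.

Check your existing curves against each strain's own buffer control, since some lactobacilli autolyse. Also compare the host's clearing rate on the two days. If it was similar, the enzyme is unlikely to be the problem. If the partial curves were still falling when the read ended, extend the next run to about three hours, since slow lysis can start after a lag and a short read may catch it only on some days.

For group meeting, show both runs as control-corrected percentage drops at the same time point. Call the host "sensitive", the one repeatable partial "weakly sensitive, provisional", the three that changed "variable", and the remaining five "no lysis detected at 10 µg/mL", giving the read time. That is a perfectly respectable preliminary result.

Next, run three independent cultures of each at 10 and 50 µg/mL, with the host on every plate. Set your cutoff beforehand, for example three standard deviations beyond the buffer controls. Real weak activity should increase with dose. For anything still ambiguous, do viable counts after one and three hours' treatment, vortexing well and checking under the microscope that clumping isn't lowering the count.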